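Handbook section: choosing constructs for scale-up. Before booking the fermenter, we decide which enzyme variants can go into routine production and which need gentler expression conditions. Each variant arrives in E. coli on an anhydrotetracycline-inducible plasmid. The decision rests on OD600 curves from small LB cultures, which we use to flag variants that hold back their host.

Most people would induce at inoculation, but this can slow even empty-vector cells, concealing troublesome variants while leaving plasmid-free controls healthy.

1. Grow triplicates, including empty vector, to OD600 0.5 first, to protect the baseline.
2. Split between 0.2 µg/mL inducer and solvent, giving paired controls.
3. Confirm that the empty-vector curves match, because this timing has limited support. Otherwise, induce later or lower the dose, and recheck expression.
4. Calculate log2(two-hour OD / induction OD), induced minus solvent. Flag variants scoring below empty vector, since they lose additional doublings.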